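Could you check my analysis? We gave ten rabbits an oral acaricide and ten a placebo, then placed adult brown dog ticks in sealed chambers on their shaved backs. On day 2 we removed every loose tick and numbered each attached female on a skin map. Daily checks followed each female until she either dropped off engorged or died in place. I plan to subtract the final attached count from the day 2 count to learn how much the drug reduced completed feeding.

Your numbered females form a closed, fully visible group. Subtraction tends to overstate efficacy when tiny larvae feed unseen or late attachers mask departures, and then you must collect replete ticks instead. Here nothing could attach late, and every departure was a known, engorged female, so go ahead.

For each rabbit, subtract the females still attached at the end, including dead ones, from its day 2 count. Average these differences for controls (C) and treated rabbits (T), and report 100 × (C − T) / C, with the rabbit as your replicate.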